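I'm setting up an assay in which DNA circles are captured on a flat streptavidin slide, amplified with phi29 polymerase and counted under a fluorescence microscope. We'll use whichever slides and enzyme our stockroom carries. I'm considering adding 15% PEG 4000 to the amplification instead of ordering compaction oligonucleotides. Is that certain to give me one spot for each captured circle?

Each circle grows into one long strand, which you detect by staining. Without PEG, that strand can spread faintly over several peaks and be missed or counted repeatedly. But no, success isn't certain. About one bright, round spot per circle is established for 68-nucleotide circles on SurModics TRIDIA BA slides with Monserate polymerase, and your materials may differ. PEG remains the first choice, since compaction oligonucleotides can give far fewer spots. Use 15% from the outset, next to a well lacking it, and calibrate against independently measured capture before claiming absolute numbers.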